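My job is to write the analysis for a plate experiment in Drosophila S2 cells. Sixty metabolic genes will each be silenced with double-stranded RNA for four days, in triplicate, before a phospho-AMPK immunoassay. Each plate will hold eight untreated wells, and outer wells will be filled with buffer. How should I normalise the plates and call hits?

Any score depends on its baseline, and this baseline receives none of the material that every test well gets. Whatever that material does in general will appear in every score. It reminds me of light-based assays on delivery particles, where particles lacking the detection tag still give a signal that buffer blanks miss. My RNA is the particle and its sequence is the tag. Tight triplicates could give me many convincing false hits.

There is a specific reason to worry. In fly neurons, a driven hairpin with no target can raise head phospho-AMPK two- to threefold, possibly by activating RNAi machinery, and neither parental controls nor a second hairpin excludes it. Whether S2 cells respond likewise I don't know, so the layout must change before I write anything.

I'll ask for wells of GFP double-stranded RNA on every plate, matched in dose and length, plus three RNAs against unrelated genes. GFP over untreated should expose any general shift. I'll normalise to the GFP wells and call hits only beyond the spread of the control RNAs.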